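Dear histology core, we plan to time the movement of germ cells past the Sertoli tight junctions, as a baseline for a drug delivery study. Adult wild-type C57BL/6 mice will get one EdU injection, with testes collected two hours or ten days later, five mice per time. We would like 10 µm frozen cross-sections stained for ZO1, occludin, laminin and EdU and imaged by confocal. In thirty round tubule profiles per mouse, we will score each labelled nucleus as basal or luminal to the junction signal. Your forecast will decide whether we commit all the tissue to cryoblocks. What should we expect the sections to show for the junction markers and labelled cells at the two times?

A single EdU injection marks cells copying their DNA during a short window. In adult tubules, these are spermatogonia and preleptotene spermatocytes, both on the basal side of the barrier. Adult Sertoli cells do not divide, and meiotic repair synthesis should be too faint to confuse scoring.

The mouse epithelial cycle lasts about 8.6 days, so ten days takes labelled preleptotene cells into late pachytene, well past the junctions. However, EdU follows inherited DNA, so descendants of labelled spermatogonia will also glow. The more advanced will have crossed, while others will remain basal or be in transit, dimmed by division.

The antibodies report where proteins sit, which does not establish a seal. ZO1 and occludin should overlap in arcs just above the basal germ cells. Vessels can also stain, and Leydig cells autofluoresce, but laminin places both outside the tubules. ZO1 may appear more apically too, so I would take its overlap with occludin as the boundary. Around stages VIII to XI, remodelling may weaken that line or put junctions on both sides of a nucleus, affecting a minority of profiles.

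Could processing hide the boundary? Frozen sections generally preserve both antigens well, and confocal sectioning removes most overlap within 10 µm. EdU detection needs no acid denaturation, and its copper chemistry is usually compatible with subsequent antibody staining. I see no reason there to avoid freezing.

I would commit the tissue to cryoblocks, staining one early section with the full panel before running the rest. I expect similar junction belts at both times, with essentially all labelled tubular nuclei basal at two hours. At ten days, I expect many labelled luminal spermatocytes alongside some basal cells, with proportions varying sharply between tubules and no labelled spermatids. I am quite confident of this pattern, although these two collections will only bracket the crossing within ten days and cannot give its exact timing.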